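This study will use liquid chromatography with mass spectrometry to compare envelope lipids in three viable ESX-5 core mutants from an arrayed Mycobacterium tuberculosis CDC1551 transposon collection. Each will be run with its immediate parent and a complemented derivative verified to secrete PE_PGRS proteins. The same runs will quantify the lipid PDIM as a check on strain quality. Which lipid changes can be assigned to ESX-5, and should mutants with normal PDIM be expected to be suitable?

Detecting one lipid, however precisely, cannot show that the envelope barrier is intact. Limited evidence shows that such mutants can make PDIM yet remain hypersensitive to ampicillin plus clavulanic acid after complementation, so some may prove unsuitable. Each set of three strains will be spotted in dilution on triplicate 7H10 plates, with and without both drugs at 30 µg/ml each, beside a known leaky control. Hypersensitivity persisting in the complemented strain will count as a background defect of undetermined cause, prompting sequencing or rebuilding. Only lipid changes reversed by complementation will be assigned to ESX-5.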